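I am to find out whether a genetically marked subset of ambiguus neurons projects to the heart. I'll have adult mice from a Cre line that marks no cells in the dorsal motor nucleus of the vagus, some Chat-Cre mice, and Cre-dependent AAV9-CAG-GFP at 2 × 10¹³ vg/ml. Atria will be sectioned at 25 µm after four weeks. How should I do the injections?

Confusion with the heart's other vagal motor supply isn't a concern, since this line spares the dorsal motor nucleus.

A distant readout makes me want to dose generously, yet the whole dose lands in one small, vital place, and the animal must live with it for weeks. Smooth recovery can't vouch for that whole period, because some harm appears only later. Here the place is the ventrolateral medulla, where AAV can bring on sudden, unexplained toxicity at two to three weeks. By chasing bright axons with undiluted stock, I could lose the mice before their hearts are ready to examine.

So I'll dilute 1 µl into 9 µl of cold sterile PBS, for 2 × 10¹² vg/ml, and make three 50 nl deposits, 300 µm apart along the right nucleus. That is 3 × 10⁸ vg, a dose reported to spare the animals and still label cardiac ganglia. The evidence is thin, so I'll first take a few Chat-Cre mice to four weeks on this lot, watching weight, breathing and activity daily under preset humane endpoints. Staining for GFP and the ganglion marker PGP9.5 should show axons in their ganglia. If it does, and they stay well, the subset mice get the same dose.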